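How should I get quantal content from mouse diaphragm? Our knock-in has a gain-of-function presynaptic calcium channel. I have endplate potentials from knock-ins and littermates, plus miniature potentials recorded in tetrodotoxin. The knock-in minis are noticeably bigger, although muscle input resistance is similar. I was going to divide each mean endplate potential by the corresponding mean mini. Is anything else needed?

First lower calcium, without tetrodotoxin and separately for each genotype, until about 80% of suprathreshold nerve stimuli fail. Gather around 100 successes and use the first nonzero peak of their amplitude histogram as quantal size. Divide your normal-calcium response, corrected for nonlinear summation, by that value.

At hyperexcitable terminals, minis can remain oversized despite tetrodotoxin or calcium removal, probably because some contain multiple vesicles. Your ratio would then undercount release. The evidence is indirect and comes from flies, so check your mice by reducing calcium further. A true single-vesicle peak won't move.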